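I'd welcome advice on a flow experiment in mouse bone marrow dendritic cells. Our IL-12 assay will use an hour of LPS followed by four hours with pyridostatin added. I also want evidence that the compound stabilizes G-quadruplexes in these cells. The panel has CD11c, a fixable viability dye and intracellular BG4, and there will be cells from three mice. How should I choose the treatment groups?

Dead cells binding antibody would be most people's first worry, but your viability dye lets you exclude them.

I am more concerned that the compound arrives in cells already responding to something else. If that response changes how a target forms and disappears, the amount left at the end may say little about whether the compound engaged it. Your target is a transient DNA structure linked to transcription, which LPS will have been reshaping for an hour. Copying the IL-12 schedule could give overlapping histograms and persuade you to abandon a working ligand.

In a mouse macrophage line, LPS added beforehand or simultaneously can prevent pyridostatin's BG4 increase, although co-treatment still suppresses cytokines. Flow cytometry is no escape from the loss, and its cause is unsettled. Dendritic cells may behave similarly, but that needs checking.

Split each mouse's cells into vehicle, pyridostatin alone, LPS alone and LPS followed by pyridostatin. Keep the functional assay's dose and four-hour ligand exposure. The LPS pair should tell you whether activation hides the shift. Judge stabilization from the unstimulated pair, dividing mean BG4 fluorescence with ligand by that with vehicle and looking for a ratio above one in every preparation.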